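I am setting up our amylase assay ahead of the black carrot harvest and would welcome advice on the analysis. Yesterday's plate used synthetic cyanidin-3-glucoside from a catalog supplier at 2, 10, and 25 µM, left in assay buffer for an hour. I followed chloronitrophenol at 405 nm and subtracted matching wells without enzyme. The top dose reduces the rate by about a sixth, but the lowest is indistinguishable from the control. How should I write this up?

Calling the compound inactive from the 2 µM wells would confuse a small dose with a lack of activity. Expect roughly 10–25% inhibition at 25 µM, so the effect at 2 µM can easily fall within ordinary scatter.

Pigments prepared from black carrot can inflate the 405 nm rate and conceal inhibition despite blanking. Your plate contained a commercial monoglucoside at low concentrations, so you can analyze it normally.

1. Fit the initial linear slopes and subtract the matching blanks.
2. Compute 100 × (1 − sample rate/control rate) for each dose, with confidence intervals.
3. Report these inhibition percentages, describing the effect at 2 µM as undetectable.
4. If you extend the series, stop at about 50 µM, beyond which pigment color swamps the reading.

Results vary from lab to lab, so check yours with a second stock of confirmed concentration. When the carrot samples arrive, run this standard beside them and verify any nulls from them by a non-optical method such as calorimetry.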